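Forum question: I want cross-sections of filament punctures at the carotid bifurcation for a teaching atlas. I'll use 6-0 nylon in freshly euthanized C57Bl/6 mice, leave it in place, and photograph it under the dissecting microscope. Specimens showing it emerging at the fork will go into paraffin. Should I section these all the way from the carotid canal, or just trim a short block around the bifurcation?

Best answer: A short block is risky whenever a stiff probe's exit is merely assumed, because it may have left a curved vessel early. In this strain, the filament usually comes out of the proximal intracranial carotid, probably owing to the bend just inside the skull. That is why a search for an unseen tear has to start at the canal.

But missing the tear requires not knowing where it is. You will have seen the filament crossing the wall at the fork in every specimen that you embed, so the longer series would add nothing to your atlas. Take the short block. Cut the filament before lifting the brain, leave intact vessel on both sides of the hole, and section through it as usual.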